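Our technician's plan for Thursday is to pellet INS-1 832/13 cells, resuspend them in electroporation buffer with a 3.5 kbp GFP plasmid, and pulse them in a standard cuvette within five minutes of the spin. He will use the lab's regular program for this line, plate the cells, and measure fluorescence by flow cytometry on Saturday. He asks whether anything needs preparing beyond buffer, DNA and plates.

Nothing more is needed. A short interval between spinning and pulsing is a concern when INS-1 cells are centrifuged onto a polycarbonate nanopore membrane and must receive plasmid through its pores. In that arrangement delivery is very poor on bare plastic, PVP or fibronectin, and about 12 nm of alumina makes it dramatically better.

His spin merely collects the cells. He then resuspends them, so they will be floating in the DNA solution when the field is applied. There is no membrane under them and no track-etched pore for the plasmid to travel along. However alumina produces its benefit, this setup has no corresponding surface to coat.

He should disperse the pellet gently, avoid bubbles in the cuvette and move the cells promptly into warm medium after the pulse. An untransfected sample will set the GFP gate, and a viable cell count will show what the pulse has cost. He can go ahead on Thursday with ordinary cuvettes and the regular program.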